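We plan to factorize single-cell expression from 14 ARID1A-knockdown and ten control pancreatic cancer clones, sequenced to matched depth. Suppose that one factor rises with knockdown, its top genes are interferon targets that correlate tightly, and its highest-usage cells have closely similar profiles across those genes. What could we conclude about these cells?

Naming a state from a factor assumes that things grouped together are alike, which can fail when a method pools unrelated departures from baseline. ARID1A knockdown can produce such a factor, probably because different cells derepress different genes. It reflects variability, and recognising it takes comparisons of cell similarity and clone dispersion with shuffled data.

That reading, however, needs weakly coexpressed genes and dissimilar cells, and comes with no clear pathway. Your supposed result has the opposite properties. Indeed, interferon programs serve as benchmarks of coherence.

You could conclude that these cells share an interferon-response program whose usage is higher in knockdown clones. Label it from its enrichment as usual, and report usage clone by clone.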